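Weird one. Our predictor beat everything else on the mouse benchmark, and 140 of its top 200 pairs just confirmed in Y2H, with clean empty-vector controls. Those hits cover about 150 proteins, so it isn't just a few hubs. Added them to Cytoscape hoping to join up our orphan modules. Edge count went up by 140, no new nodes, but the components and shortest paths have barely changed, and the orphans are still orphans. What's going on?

My bet is that most of your hits are proteins paired with themselves. Homodimers are real interactions and can confirm well in Y2H, but each adds only a self-loop, which joins nothing. Your numbers fit: 130 self-pairs plus 10 separate pairs of different proteins would give 140 edges on 150 proteins.

Count the rows where both IDs match, after mapping isoforms to genes. Alternatively, remove self-loops and then duplicate edges (ignoring direction) from a copy of the Cytoscape network, and see how many of the 140 disappear at each step.

- If they go as self-loops, mask the diagonal of the score matrix and rerank. Keep the confirmed ones as a separate homodimer result.
- If they go as duplicates, you have rediscovered known edges, which Cytoscape happily adds again. Sort the IDs within each pair and exclude everything already in your network or training set.
- If they survive, they probably link paralogues or proteins that already share neighbours. Distances of mostly two in the old network would confirm that the predictor is filling in existing modules.

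Rerun the benchmark for every method with self-pairs and training pairs excluded, since your lead may depend on them. A protein is far more likely to bind itself than a random partner, so a model that favours self-pairs can win while finding few partners. A useful baseline is to rank pairs by sequence similarity alone and see how close it gets to your model.

For the next screen, rank only pairs with one protein in an orphan module and the other outside it, taking the best five to ten per module. Pilot about 50 in both orientations, alongside positive and random reference pairs. Expect well below your current 70%, as Y2H typically detects only 20 to 30% of well-established interactions.

If the pilot does no better than random, screen a few members of each orphan module against an ORF library. Check localisation first, because membrane or secreted proteins may be orphans simply because conventional Y2H misses them, and would be better served by split-ubiquitin or an extracellular binding assay, respectively.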